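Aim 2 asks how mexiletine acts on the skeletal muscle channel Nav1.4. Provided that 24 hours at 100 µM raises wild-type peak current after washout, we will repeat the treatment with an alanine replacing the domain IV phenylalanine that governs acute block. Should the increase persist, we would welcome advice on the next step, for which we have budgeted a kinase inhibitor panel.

The proposed mutant earned its reputation on a fast effect, and is here asked to judge a slow one. A ligand acting over hours may meet its protein in another shape, held by different side chains. Removing the familiar contact could then leave the response intact, sending you after kinases while the drug still acts in the same region.

Cardiac Nav1.5 gives grounds for this suspicion. Its enhancement by mexiletine survives F1760A but is lost with Y1767A, probably because the tyrosine contacts the drug during trafficking. Nav1.4 needs its own test.

Before buying inhibitors, align the channels and mutate the Y1767 equivalent to alanine, ideally as your first construct. Split each transfection between drug and vehicle, wash out after 24 hours, and compare treated-to-vehicle current density ratios. If the tyrosine is required, its mutant's ratio should approach one while wild type's remains higher.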